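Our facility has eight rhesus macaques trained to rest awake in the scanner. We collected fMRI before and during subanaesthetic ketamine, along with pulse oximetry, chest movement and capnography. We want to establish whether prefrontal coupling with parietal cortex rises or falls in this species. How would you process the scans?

I would make spatial independent component analysis (ICA) central, because monitoring cannot capture every patterned artefact a drug introduces. In humans, ketamine's apparent effect can swing from predominantly rising connectivity with tissue or physiological regressors to predominantly falling connectivity with ICA. Evidence in macaques is thin, so test it directly.

Label each run's components by hand in both conditions, since a human-trained classifier may transfer poorly. Then fit five models, each with 24 motion terms and matching 0.01 Hz high-pass filtering of data and regressors.

1. Use cardiorespiratory phases, heart rate, respiratory volume and end-tidal CO2.
2. Use white matter and cerebrospinal fluid.
3. Use ICA noise time courses.
4. Combine models 1 and 3 as your main analysis.
5. Extend model 2 with phase-randomised ICA and physiological regressors, each correlating below 0.1 in magnitude with its source.

Compare Fisher-transformed correlation changes across models with false discovery rate correction. Should model 5 reproduce ICA's result, lost degrees of freedom may be responsible. Present every model and flag disagreements, as ICA may also strip neural activity.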